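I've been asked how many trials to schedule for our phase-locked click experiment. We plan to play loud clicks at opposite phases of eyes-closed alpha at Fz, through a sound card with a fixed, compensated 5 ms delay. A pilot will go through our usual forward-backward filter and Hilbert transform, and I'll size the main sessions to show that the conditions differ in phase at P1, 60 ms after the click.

Audio jitter would be most people's first concern, but our delay is fixed and already allowed for.

What bothers me is that my effect size comes from a calculation that looks ahead in time. A value assembled partly from later samples can take on the character of whatever comes next. If both groups share that next event, their difference can shrink, and averaging more trials won't restore it.

Our filter blends roughly 200 ms of past and future, so its phase at 60 ms includes later activity evoked by the click. The pilot would probably understate the separation. I might then book needlessly long sessions, or spend weeks retuning a good trigger.

So the estimator has to be settled before the trial count. Zero-phase filtering can show 180° at onset and only about 40° at P1, where a causal estimate gives about 170°. Backward leakage of the evoked response is the likely reason. A clean onset plot wouldn't protect me, and the narrow gap wouldn't show bad targeting.

I'll analyse the pilot with the endpoint-corrected Hilbert transform, using raw windows that stop at onset and at each person's P1, and a causal band-pass from 0.75 to 1.25 times their alpha frequency. I'll assess the trigger at onset, then calculate the trial count from the separation and spread of the causal P1 phases.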